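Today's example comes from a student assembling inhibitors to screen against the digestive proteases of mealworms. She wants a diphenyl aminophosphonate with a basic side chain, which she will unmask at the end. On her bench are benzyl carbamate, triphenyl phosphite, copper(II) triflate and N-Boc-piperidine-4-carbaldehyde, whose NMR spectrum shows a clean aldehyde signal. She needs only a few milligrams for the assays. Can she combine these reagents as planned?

Whether Boc survives as a useful choice in this condensation depends on the side chain carrying it. Open-chain 5-aminopentanal cyclises with one Boc and condenses at 5% or less with two, which is why we turn to an azide for lysine analogues. But look at her aldehyde. Its nitrogen already sits in a piperidine ring, has no hydrogen, and cannot close onto the carbonyl in that way. She should therefore keep Boc, run the condensation and deprotect as usual. Roughly 30–50% is a reasonable expectation for the condensation, which her first small batch will check.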